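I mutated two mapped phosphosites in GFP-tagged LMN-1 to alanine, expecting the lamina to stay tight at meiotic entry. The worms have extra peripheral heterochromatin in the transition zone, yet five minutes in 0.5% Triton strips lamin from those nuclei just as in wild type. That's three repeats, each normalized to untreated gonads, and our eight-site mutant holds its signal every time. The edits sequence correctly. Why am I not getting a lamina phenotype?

My best bet is that you have a partial phenotype that extraction misses. With six sites still available, phosphorylation may suffice for lamin to wash out, but not for its normal shift from rim to nuclear interior at meiotic entry. The extra heterochromatin fits that.

Measure that shift in your untreated gonads. In single equatorial confocal planes, divide mean rim by mean interior intensity, subtracting background from both. For each gonad, divide the average transition zone ratio by the mitotic one, then compare all three strains. Wild type should fall below 1 and the eight-site mutant stay near 1. There is no established cutoff, but a rise toward 1 would suggest your sites contribute.

If that is unclear, try 0.5, 1, 2 and 5 minutes in 0.1% Triton on wild type, stopping with fixative, and pick the time that leaves about half the transition zone signal. Then compare all three strains around that point, with about ten gonads each. Score early and late transition zone separately, since averaging could hide a short delay in opening.

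If both assays look normal, the remaining sites probably suffice to loosen the lamina. Adding neighboring alanine substitutions, or restoring your two serines in the eight-site mutant, would test whether they contribute redundantly.

The other possibility is that these sites control chromatin release without affecting solubility. In that case, removing the heterochromatin anchor CEC-4 may suppress the phenotype. Check first that your comparison strain carries the same GFP tag, which can itself affect lamin function.

Should both stay negative, track SUN-1 aggregates in live worms. Slower movement would give you a functional defect without relying on detergent.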